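A hurried reader of a genome report may take "almost no satellite repeats" to mean that the genome has almost none. Standard repeat software, however, looks for scattered elements and short repeating units. Long tandem arrays can escape both searches, leaving a total that is believable and much too low.

Geneticists meet a similar difficulty with gene traps, which splice a gene's RNA onto a fluorescent reporter. Splicing at an unintended site can remove the stretch to which their primers bind. The animal still glows, but the test for the joined RNA finds nothing.

Both searches depend on a feature that only some forms of the target display.

**Worked case**

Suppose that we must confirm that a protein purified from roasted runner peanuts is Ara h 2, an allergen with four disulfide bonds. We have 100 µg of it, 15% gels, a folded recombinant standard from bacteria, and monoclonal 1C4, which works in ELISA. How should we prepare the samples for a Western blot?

A monoclonal is as selective as a search rule or a primer. The recombinant is the form it is known to find, while the peanut protein, like the long array or the unexpected splice product, may escape it. A strong standard beside an empty lane would then persuade us to discard authentic material.

The comparison identifies the risk, but the remedy is a particular fact about this antibody. Without reduction, 1C4 can miss natural Ara h 2 from roasted peanuts entirely, for unknown reasons, although it detects the recombinant either way. Neither the disulfides nor the ELISA justifies leaving reductant out.

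Mix three volumes of sample with one of 4× SDS buffer containing 300 mM DTT, heat at 95 °C for 10 minutes, and load 2 µg per lane. Stain one gel with Coomassie, blot its duplicate, and probe with 1C4 at 1:1,000. Two bands near 16–18 kDa support the identification.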